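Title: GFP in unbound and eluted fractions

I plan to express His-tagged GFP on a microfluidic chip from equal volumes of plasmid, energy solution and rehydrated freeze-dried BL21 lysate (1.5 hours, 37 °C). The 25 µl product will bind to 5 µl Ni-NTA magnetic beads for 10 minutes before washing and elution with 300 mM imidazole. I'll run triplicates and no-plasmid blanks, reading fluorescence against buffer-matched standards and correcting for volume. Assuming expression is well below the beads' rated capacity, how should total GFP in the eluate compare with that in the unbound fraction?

Your reader responds to any green fluorescence, which here means mature GFP plus background from flavins and other lysate components. That background mostly stays in the unbound fraction, so it could make capture look poor. If no GFP were made, you would see some signal there and almost none in the eluate. Your no-plasmid blanks reproduce exactly that, so subtracting each fraction's own blank deals with it, while buffer-matched standards cover the effect of imidazole.

Immature GFP could hide signal, since it binds the beads without fluorescing and may still be maturing after 1.5 hours. However, tagged protein should partition similarly whether or not its chromophore has formed. Reading the fractions together leaves little room for this to reverse the comparison.

Spare capacity also doesn't guarantee capture, because the undiluted reaction contains free histidine and possibly DTT, and ten minutes is short. To reverse the result, these would have to leave roughly half the GFP unbound. The low millimolar levels typical of these reactions are generally tolerated by Ni-NTA, and a polyhistidine tag competes well against free histidine. With beads at this volume ratio, ten minutes should capture most of it, provided they are dispersed through the liquid.

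You should therefore find more total GFP in the eluate than in the unbound fraction after blank subtraction and volume correction, as a rough estimate by a factor of two to several. Expect some real GFP to remain unbound, and expect the two fractions to sum to somewhat less than the input because of washing and incomplete elution.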